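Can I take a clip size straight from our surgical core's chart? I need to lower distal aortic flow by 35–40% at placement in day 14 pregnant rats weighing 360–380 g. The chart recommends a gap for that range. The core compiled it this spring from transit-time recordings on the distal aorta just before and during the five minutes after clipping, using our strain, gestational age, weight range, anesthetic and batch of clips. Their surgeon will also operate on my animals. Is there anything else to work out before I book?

Use the gap on the chart and book your surgeries. Borrowing a size goes wrong when the number attached to it describes another vessel, another quantity or another time. That is how people come to expect a 40% flow reduction from a conventional 0.20–0.23 mm RUPP clip, which actually stops most aortic flow when it goes on. Neither a perfusion pressure nor a tissue flow obtained days later tells you what passes through the aorta at placement.

Your core measured flow, in the distal aorta, immediately after clipping. That is exactly your target, and the animals and hardware match as well. There is therefore no correction to make and no reason to spend more dams on another sizing pilot.

In your methods, give the gap and explain how the core established it. If the dams recover from surgery, follow their hindlimb use, litter viability and arterial pressure as you normally would. Ask for a fresh calibration if you later move to larger or smaller rats or a different style of clip.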